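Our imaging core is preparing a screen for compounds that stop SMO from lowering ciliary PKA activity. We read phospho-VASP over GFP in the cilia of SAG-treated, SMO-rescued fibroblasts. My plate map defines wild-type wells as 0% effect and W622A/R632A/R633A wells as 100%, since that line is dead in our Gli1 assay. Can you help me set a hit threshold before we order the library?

Hold off on the threshold until you have measured the window. W622A/R632A/R633A can suppress the ciliary reporter much as wild type does, despite its failure to induce Gli1. Your two anchors could nearly coincide, turning small fluctuations into huge percentage effects.

Run a pilot plate containing those lines, Smo-null cells and A635S, the mutant designed to make the pseudosubstrate phosphorylatable. Experience with these mutants is inconsistent across labs, so let this plate settle your controls. Match ciliary SMO in the expressing lines, use a submaximal forskolin pulse that H89 can block, and measure Gli1 in companion wells.

Using locally background-subtracted ratios, calculate percent effect as 100 × (well − wild type) / (null − wild type). Include A635S as the control for impaired suppression, allowing that it may land below 100%. Then set the cutoff beyond the scatter of the wild-type wells, and see whether it catches A635S.

Retest hits in both assays, because a compound's reporter score does not establish its effect on transcription.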